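A membrane biochemist would assume that it hardly matters which of two vesicle populations carries which fluorescent probe. Yet I read that swapping them can turn a strong fusion signal weak, possibly in part because dyes move without fusion. Replicates never show this.

Chemists meet something similar when classifying excited molecules' rings by calculated magnetism. A ring's label can change with the method, for unknown reasons, while routine diagnostics look fine. Both fields' checks leave an influential choice untouched.

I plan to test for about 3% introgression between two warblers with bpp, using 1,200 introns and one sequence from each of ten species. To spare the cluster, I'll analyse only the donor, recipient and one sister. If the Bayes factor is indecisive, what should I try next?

Longer chains would keep my trio fixed, and repetition can't measure uncertainty from something that never changes. The trio is my labelling arrangement, and its gene-flow model is my calculation method. I could dismiss a real event or grow sure of a false one.

In single-sequence exon data, decisive support for a few percent can come or go with the species and other events included. For introns that's a suspicion, so I'll check. I'll run all ten species and sets of about five, each with and without major gene flow elsewhere, alongside several trios. I'll claim introgression only if the Bayes factor stays above 100 throughout, and call conflicting verdicts unresolved.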